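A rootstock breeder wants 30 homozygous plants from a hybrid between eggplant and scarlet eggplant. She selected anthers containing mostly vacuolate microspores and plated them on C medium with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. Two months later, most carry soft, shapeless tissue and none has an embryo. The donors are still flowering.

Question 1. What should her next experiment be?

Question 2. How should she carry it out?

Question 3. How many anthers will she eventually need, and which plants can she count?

Answer 1. She should compare C medium with an auxin-free zeatin riboside medium before expanding or dropping the hybrid. The induction medium can decide whether well-staged anthers make callus or embryos, so repeating her recipe will probably just multiply the callus. Some eggplant genotypes that only form callus on C give direct embryos within a month on the alternative. That evidence comes from one family, so she must check her hybrid, using three replicates of 15 anthers per medium and scoring callus and embryos separately.

Answer 2. She confirms by microscopy which anther length is richest in vacuolate microspores, chills buds from young plants at 4 °C for 24 hours, and surface-sterilises them. The test anthers go concave side down on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. They spend eight days in darkness at 35 °C, then move to 25 °C with 16 hours of diffuse light daily. She starts inspecting them in the first week.

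After induction, she subcultures every 15 days on R medium, made with 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar. Cotyledonary embryos go onto the MS recipe without zeatin riboside.

Answer 3. The anthers needed equal the target number of embryos divided by normal embryos per plated anther, leaving out albino and abnormal structures. Somewhat more than half may be lost before acclimatisation, so 30 plants call for roughly 75 embryos. If her pilot gave 0.25 per anther, she would plate 300, plus extra for plants that remain haploid.

She excludes somatic callus at the cut filament, sections early globular structures, and checks regenerants by flow cytometry. Haploids need chromosome doubling. A diploid counts only if it retains under about 5% heterozygosity at markers heterozygous in the donor.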